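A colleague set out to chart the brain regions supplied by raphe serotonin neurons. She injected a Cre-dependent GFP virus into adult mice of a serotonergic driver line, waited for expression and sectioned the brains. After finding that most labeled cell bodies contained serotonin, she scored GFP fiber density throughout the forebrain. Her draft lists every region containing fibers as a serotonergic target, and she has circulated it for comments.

The dense projections are probably right, but the draft treats GFP as proof of transmitter identity. Both FLEX and lox-stop-lox constructs can be expressed without Cre. Much of this leak stays in glia and local neurons, yet some reaches projection neurons, which may supply up to about a tenth of labeled ascending axons despite a largely specific injection site. Her sparse and surprising targets are the most vulnerable. The estimate rests chiefly on lox-stop-lox vectors, so she needs a value for her own preparation.

The essential revision is to verify the axons within every claimed field.

She should first locate terminal fields in a series stained for GFP with nickel-intensified DAB, separating twisting, varicose terminals from smooth, straight axons in transit. An adjoining series, including the raphe and each target, then goes into PBS with 0.2% gelatin and 0.25% Triton, containing 1:1,000 chicken anti-GFP, 1:5,000 goat anti-serotonin transporter (SERT) and 1:5,000 rabbit anti-serotonin. Primaries need 48 hours at 4°C, and spectrally separate donkey secondaries need two hours at room temperature at 1:200. She should titrate until the finest serotonin fibers are visible.

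Each field then requires confocal stacks taken with a 63×/1.4 objective at one Airy unit. Because unrelated axons often cross, a fiber qualifies only if SERT or serotonin accompanies it over successive optical sections. Qualifying length divided by total GFP length gives the specificity for that region in that animal.

Some genuine axons stain poorly, so fibers with GFP alone belong in a separate, unconfirmed category. Adjacent serotonin axons without GFP, at equal depth, provide the staining control. She should also survey these targets in injected Cre-negative animals, remembering that neither those controls nor her cell counts can identify a particular fiber.

The revised chart should show confirmed fields only, with their origin defined by the distribution of labeled cell bodies.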